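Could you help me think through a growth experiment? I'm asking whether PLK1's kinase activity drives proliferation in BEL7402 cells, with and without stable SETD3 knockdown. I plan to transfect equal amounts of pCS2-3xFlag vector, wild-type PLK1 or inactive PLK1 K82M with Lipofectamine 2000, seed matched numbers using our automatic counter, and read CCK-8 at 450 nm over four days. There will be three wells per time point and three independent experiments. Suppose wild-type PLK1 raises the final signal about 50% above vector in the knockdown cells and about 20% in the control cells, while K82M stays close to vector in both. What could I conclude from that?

Your cleanest comparison is wild type against K82M within each line, since backbone, lipid exposure and any counting bias largely cancel. K82M could look inactive through poor expression, but this substitution normally leaves the protein well expressed, and a Flag blot would confirm that. CCK-8 also reflects metabolism per cell, though a 50% rise that builds over four days from matched starting signals more likely means more cells.

Less cancels between lines, because the percentages have different denominators. If knockdown lowers the vector signal to 40% of control, your two gains are identical in absolute terms. Control wells may also approach saturation sooner. Compare the blank-subtracted growth curves before making much of 50% versus 20%.

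You could conclude that added PLK1 promotes net growth in these cells and needs its kinase activity to do so. If knockdown slows growth, the result also supports kinase-dependent rescue, partial or complete according to how closely it approaches the control curve. That fits PLK1 acting downstream of SETD3, although a parallel route would look similar. When writing it up, bear in mind that BEL7402 is a recognised HeLa-contaminated line, so any liver-specific claim needs an authenticated liver line.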